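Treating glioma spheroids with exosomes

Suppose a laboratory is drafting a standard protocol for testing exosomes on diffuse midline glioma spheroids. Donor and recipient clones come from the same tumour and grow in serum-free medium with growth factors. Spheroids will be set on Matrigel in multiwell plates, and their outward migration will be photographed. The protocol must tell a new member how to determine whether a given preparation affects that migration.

The protocol should specify four parallel treatments: DMSO vehicle, vehicle with exosomes, the exosome-release inhibitor GW4869, and inhibitor with exosomes. The first pair alone is inadequate. Untreated spheroids of this kind show no detectable migration response to sibling exosomes, whereas spheroids slowed by GW4869 regain part of their movement with the same exosome concentration. Saturation by the recipient's own exosomes is one possible explanation.

Working conditions are 10 µM GW4869 and 10 µg of exosomal protein per mL, renewed every one to two days. Verify that the drug decreases vesicle release in the recipient clone without reducing viability, and maintain it throughout the assay. Photograph the wells daily and express migrated area as a multiple of each spheroid's starting area.

The decisive comparison is between inhibitor with exosomes and inhibitor alone. An increase counts as rescue even when migration remains below the vehicle level. It demonstrates that the preparation supports inhibited cells, without establishing what drives untreated ones. Require results from all four treatments before anyone records a batch as inactive.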